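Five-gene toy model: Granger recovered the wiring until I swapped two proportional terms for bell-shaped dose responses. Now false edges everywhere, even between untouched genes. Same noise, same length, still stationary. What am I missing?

Standard Granger is linear, and your new responses aren't. When a regulator ranges across both sides of the bell, its rising and falling effects largely cancel in a linear fit. Other genes carrying information about the missed signal can then become useful predictors and acquire false edges, even with phase-shuffled surrogate testing. This can reach untouched genes too, because conditioning linearly no longer fully removes shared drivers or indirect paths, especially with measurement noise or several simulation steps between samples. The errors don't spread like this in every system, so check it in yours.

1. Add the exact bell-shaped functions of the lagged regulators to the regressions, testing each regulator's terms jointly. If nonlinearity is the cause, the false edges should fall to chance.
2. For a version that doesn't require knowing the answer, use splines with four or five degrees of freedom per lagged gene, still conditioning on all the others. Kernel Granger, conditional transfer entropy or its relative PMIME (partial mutual information on mixed embedding) is better if regulators interact, but needs more data. If the linear network is much denser than the nonlinear one, distrust all of it.
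3. If edges persist into genes whose equations are still linear, save every simulation step and remove any measurement noise. With all true parents included at the right lags and independent white noise, those genes should show only chance edges, so an excess points to pairwise testing, missing lags or autocorrelated noise.

Compare over about 50 seeds, since 20 tests at p < 0.05 give up to about one false edge per run anyway.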